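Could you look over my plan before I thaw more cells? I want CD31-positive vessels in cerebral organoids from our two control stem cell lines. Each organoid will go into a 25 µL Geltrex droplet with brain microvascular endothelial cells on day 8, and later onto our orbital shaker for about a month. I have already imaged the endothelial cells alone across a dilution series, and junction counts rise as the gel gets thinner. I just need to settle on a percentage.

Most people would take the dilution with the most junctions, or something between that and neat gel. Either choice can leave you 20–40 percentage points too dilute. Even 60% droplets break easily with handling and shaking. Dense gel also works better than your images imply, because the droplet gradually degrades and hands its cells to the growing organoid, where they form networks.

1. Make 80% your default. Mix 20 µL of cold Geltrex with 50,000 cells in 5 µL of endothelial medium.
2. Add 70% and 90% groups with the same cell number and total volume, since the thresholds have little evidence behind them and may shift with your lot.
3. Set for 30 minutes at 37°C. Feed with endothelial and organoid media at 1:7, plus 50 ng/mL VEGF.
4. After three static days in expansion medium, move to maturation medium at about 85 rpm.
5. Record intact droplets and their area at each feed. On day 40, assess CD31 coverage, junctions, free ends and ingrowth.

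Go thinner only if organoid networks are inadequate and the thinner droplets last.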